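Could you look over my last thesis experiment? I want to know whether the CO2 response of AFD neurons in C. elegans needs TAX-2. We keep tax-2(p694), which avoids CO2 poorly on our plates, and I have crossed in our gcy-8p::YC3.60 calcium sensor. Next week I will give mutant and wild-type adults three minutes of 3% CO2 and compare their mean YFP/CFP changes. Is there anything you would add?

Comparing one behaviorally defective mutant with wild type assumes that the neuron has lost the gene's function, which a promoter deletion like p694 cannot guarantee. Image the null, tax-2(ot25), alongside it with the same sensor. Score the initial dip, late rise and removal spike separately, each against its preceding baseline, since averaging can cancel opposing phases. AFD's late rise is enhanced in p694 but absent in ot25, and neither abolishes the whole response. The null also weakens gcy-8 expression, so keep and genotype dim progeny, lengthen exposures, and record wild type at matching settings.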